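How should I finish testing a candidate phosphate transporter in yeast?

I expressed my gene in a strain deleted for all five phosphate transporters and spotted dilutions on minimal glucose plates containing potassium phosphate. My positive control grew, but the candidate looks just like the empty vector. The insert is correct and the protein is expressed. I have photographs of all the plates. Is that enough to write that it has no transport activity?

Best answer: Not yet. Your plates ask whether the protein can deliver all the phosphorus a cell needs, and a weak transporter may fail that test. Repeat it with and without 1 mM glycerol-3-phosphate (G3P). This organic source keeps the mutant growing, so modest uptake of inorganic phosphate (Pi) can appear as extra growth.

1. Make phosphate-free yeast nitrogen base with ammonium sulfate, dropout mix, 2% glucose and 1.5% agarose, at pH 5.8. Your promoter must work on glucose. Leave out galactose if the strain carries galactose-inducible PHO84.
2. Add 0, 0.1, 1 or 10 mM KH₂PO₄, evening out potassium with KCl. Split each batch and give one half 1 mM filter-sterilized G3P after cooling, which limits hydrolysis.
3. Grow your strain to an OD₆₀₀ of 1 in selective medium with 1 mM G3P. Do likewise for the empty-vector mutant, your positive control and wild type with empty vector.
4. Wash the cells and starve them of phosphorus for four hours.
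5. Adjust to an OD₆₀₀ of 0.5 and spot 5 µL of tenfold dilutions, with all four strains on every plate.
6. Incubate at 28°C. Read G3P plates around day three, and give the others up to six days.

Compare against the empty vector on the same plate, since it also feeds on G3P, and use the Pi levels that best separate your controls. An advantage confined to G3P plates suggests weak transport if it depends on Pi. If it is just as large at zero Pi, you have not shown transport.

Confirm with at least three biological replicates in liquid containing 1 mM each of G3P and Pi. Growth over about 28 hours and total phosphorus per dry mass, in washed cells taken at an OD₆₀₀ of 1, should both beat the empty vector. Proof requires radiolabeled Pi uptake.

The supplement has been tried on few proteins, so if both series are negative, write "no activity detected in yeast."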